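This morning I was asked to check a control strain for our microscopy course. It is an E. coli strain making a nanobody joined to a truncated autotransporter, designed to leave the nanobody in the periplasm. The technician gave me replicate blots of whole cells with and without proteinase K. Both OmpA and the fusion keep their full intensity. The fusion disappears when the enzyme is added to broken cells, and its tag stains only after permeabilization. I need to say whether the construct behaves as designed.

The customary reading equates fusion loss with exposure provided OmpA survives, and its weakness is that OmpA can survive in leaky cells whose periplasmic proteins are being digested. Had this band dropped by half, I would need to compare it with SurA in the same samples. But it did not drop at all, so there is no loss for leakage to explain. Digestion in broken cells rules out resistant cargo, and the staining agrees. I will take the result at face value, record no detectable surface exposure, and approve the strain.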